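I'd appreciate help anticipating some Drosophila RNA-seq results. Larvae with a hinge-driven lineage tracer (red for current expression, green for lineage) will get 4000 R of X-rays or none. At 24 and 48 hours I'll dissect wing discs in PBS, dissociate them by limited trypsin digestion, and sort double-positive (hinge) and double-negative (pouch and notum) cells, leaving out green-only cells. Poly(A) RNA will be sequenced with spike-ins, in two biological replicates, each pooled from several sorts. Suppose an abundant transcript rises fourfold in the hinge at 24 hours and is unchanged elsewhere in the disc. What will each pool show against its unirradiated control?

Each cell carries its fluorescent labels through dissociation, and excluding green-only cells removes those whose identity is ambiguous. Could missorting blur the comparison? Double-positive and double-negative cells are well separated, so ordinary gating should leave little mixing. As a rough illustration, with similar starting expression, 5% contamination each way would give 3.85-fold in the hinge pool and 1.15-fold in the other, which leaves the pattern intact. An abundant transcript also gives ample counts, and the controls undergo the same handling.

At 24 hours, expect a roughly fourfold rise (log2 fold change near 2) in the double-positive pool and essentially no change in the double-negative pool.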